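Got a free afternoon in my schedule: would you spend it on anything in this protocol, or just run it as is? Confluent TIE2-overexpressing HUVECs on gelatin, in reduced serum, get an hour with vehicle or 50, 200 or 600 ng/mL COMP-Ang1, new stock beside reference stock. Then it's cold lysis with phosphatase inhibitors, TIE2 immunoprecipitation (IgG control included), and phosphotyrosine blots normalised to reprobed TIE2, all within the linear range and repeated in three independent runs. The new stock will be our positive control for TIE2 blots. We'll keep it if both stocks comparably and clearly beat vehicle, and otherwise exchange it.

A strong phosphotyrosine band with both stocks could in principle reflect ligand-independent activation, since overexpressed TIE2 can phosphorylate itself. That would appear in the vehicle lane too, so it could not create a clear increase over vehicle. Unequal receptor recovery is handled by the TIE2 reprobe, and nonspecific pull-down by the IgG control. A weaker stock might match the reference if the signal were saturated, but detection is within the linear range and the doses span twelvefold. Even if the receptor response were near its plateau at 50 ng/mL, a modest hidden potency difference would hardly matter for a reagent whose job is to give a reliable positive band.

A flat result could come from high basal phosphorylation, loss of phosphate during lysis, or a response that has faded by one hour. Reduced serum limits background stimulation, and cold lysis with inhibitors protects the phosphate. An hour may be past the peak, but COMP-Ang1 is a potent agonist and should still give a signal at these doses in confluent cells. More importantly, each of these problems would affect the reference as well. Two flat stocks would be recognisable as a likely assay failure, whereas a flat new stock beside a working reference would point to the vial. Three independent runs make it unlikely that one poor immunoprecipitation decides the matter.

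An extra time course or downstream readout would therefore add little to the choice between keeping and exchanging the stock. You are already testing it in the very assay it will serve, against the appropriate benchmark. Run the protocol as is and spend the afternoon on something else.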